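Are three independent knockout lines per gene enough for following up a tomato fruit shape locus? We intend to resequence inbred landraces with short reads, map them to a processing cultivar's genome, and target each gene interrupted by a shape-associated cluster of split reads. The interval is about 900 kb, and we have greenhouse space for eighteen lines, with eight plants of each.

Replication will tell you what each gene does, but look first at how the genes get on your list. You infer damage at an address because fragments were delivered there, using a directory compiled from another genome. If their real address is missing, fragments can go to one that looks partly right. Only samples containing those fragments show the effect, so the error inherits the genuine association.

Your landraces may contain a segment that the cultivar lacks. If it shares a short repeat with an intron elsewhere, reads could split at the edge of that intron's copy, making a healthy gene appear interrupted. You might spend a season knocking it out while the real variant sits upstream of another gene. The artefact is known in cattle. For your tomatoes it is a suspicion, and many clusters are real breaks.

Still, a tidy cluster that follows fruit shape isn't enough to call a gene broken. List all the clusters in the interval, including intergenic ones and the positions of mates and supplementary alignments. For each site, put primers in cleanly aligned flanks and run long-range PCR on lines of both shapes, allowing for much longer products than the reference predicts. Sequence these with long reads. Polish the new allele with your short reads, splice it into the cultivar's sequence, and remap the panel. Check that every cluster clears, and investigate any that remains as a possible assembly error or second variant. Then divide your eighteen lines among the genes that the verified structure implicates.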